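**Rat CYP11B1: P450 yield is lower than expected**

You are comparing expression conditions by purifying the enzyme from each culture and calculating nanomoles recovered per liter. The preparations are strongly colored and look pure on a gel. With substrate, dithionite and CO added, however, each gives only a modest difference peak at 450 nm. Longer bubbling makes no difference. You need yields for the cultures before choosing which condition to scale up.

Repeat the assay with 5 mM Cymal-5 replacing the substrate. Substrate-bound CYP11B1 resists full reduction by dithionite, so good enzyme can escape detection. Because the detergent's benefit may not extend to rat protein, view the unsubtracted spectrum: the 392 nm band should give way entirely to one near 448 nm, without a 420 nm bump. Only then apply 91 mM⁻¹ cm⁻¹ to ΔA450 − ΔA490. Failing that, skip dithionite, drive a fresh sample fully high spin with 11-deoxycorticosterone, and quantify it using ε393 = 96 mM⁻¹ cm⁻¹.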